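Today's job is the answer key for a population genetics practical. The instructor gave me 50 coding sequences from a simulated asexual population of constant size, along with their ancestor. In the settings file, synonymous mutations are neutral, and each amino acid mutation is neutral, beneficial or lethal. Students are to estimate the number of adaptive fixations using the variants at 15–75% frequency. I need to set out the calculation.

With no recombination, should I keep variants above 75%? That matters when sweeps drag weakly deleterious mutations to fixation, leaving a mid-frequency baseline too low. But this model has no such mutations. Its only harmful changes are lethal, and those cannot hitchhike. Raising the ceiling could simply admit more beneficial variants and pull the estimate down.

I'll use 15–75% as assigned. The key will give a = kA − kS × PA/(PS + 1), where kA and kS are non-synonymous and synonymous fixations, and PA and PS are the corresponding polymorphism counts in that range.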